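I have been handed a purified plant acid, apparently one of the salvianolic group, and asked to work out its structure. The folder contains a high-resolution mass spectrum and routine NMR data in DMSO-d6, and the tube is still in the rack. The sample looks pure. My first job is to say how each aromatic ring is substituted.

I can only trust the visible C–H count as a minimum. Aromatic and oxymethine peaks in these compounds can flatten away while others remain crisp, and I would mistake each gap for a substituent. Unless my assignments already cover the formula, I'll add a few microlitres of D2O, rerun the spectrum and recount, including any broad newcomers. If signals still elude me, I'll collect HSQC and HMBC warm, starting near 328 K. Precedent is slim, so I'll compare the traces myself. The rings can wait until the hydrogens add up.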